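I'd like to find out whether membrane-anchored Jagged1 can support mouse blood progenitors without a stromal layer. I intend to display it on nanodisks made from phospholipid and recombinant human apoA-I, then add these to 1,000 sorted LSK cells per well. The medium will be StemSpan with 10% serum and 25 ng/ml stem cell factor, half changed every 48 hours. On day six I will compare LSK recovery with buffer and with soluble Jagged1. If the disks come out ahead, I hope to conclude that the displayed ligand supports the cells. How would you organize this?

Add a group that receives disks without Jagged1, because your conclusion depends on it. Under these culture conditions, empty phospholipid/apoA-I disks give more total cells and more LSK cells than buffer does. Your Jagged1 disks could therefore beat both planned controls even if the ligand contributed little, since neither control contains the carrier.

1. Divide your lipid and apoA-I stocks between two assemblies. Put Jagged1 in one, leave it out of the other, and process them side by side.
2. From one sort, seed replicate wells for Jagged1 disks, empty disks, soluble Jagged1 and buffer.
3. Use the same disk dose in the two disk groups, and equalize any leftover detergent across all four groups.
4. Carry every group through the six days, handling additions identically at each medium change. Do not drop the empty disks on the strength of a quick signaling test. They leave β-catenin measurably unchanged at 24 hours while still increasing later growth.
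5. Count live cells in each well and multiply by the LSK fraction to obtain the absolute LSK number. A culture can expand substantially with no change in its percentages.
6. Set empty disks against buffer for both counts. A consistent difference tells you that your carrier preparation has activity of its own.
7. Set Jagged1 disks against empty disks. This comparison tells you what displaying the ligand adds.

Keep the soluble ligand as a reference, but remember that beating it does not by itself show a benefit of membrane presentation, because the carrier also differs between those wells. Describe the outcome as LSK-phenotype cells, since surface markers do not prove stem cell function.

Conclude that displayed Jagged1 supports expansion without stroma if its wells consistently exceed the empty-disk wells.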